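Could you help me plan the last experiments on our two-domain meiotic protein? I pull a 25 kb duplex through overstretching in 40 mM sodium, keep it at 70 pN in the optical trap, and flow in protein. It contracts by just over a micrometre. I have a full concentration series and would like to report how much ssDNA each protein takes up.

The usual approach divides contraction by the number of bound proteins, but it overlooks the peeled strand still on your tether. If protein couples both strands, each bears 35 pN and extends less.

Start by subtracting bare ssDNA's extension at 35 pN from that at 70 pN. Expect about 0.05 nm/nt, or 1.2 µm, which makes coupling your leading explanation, though unproven.

Next, overstretch a construct nicked twice on one strand to shed that segment. Verify its ssDNA elasticity, then repeat at identical force, buffer and occupancy. Estimate uptake only from this substrate, across several forces.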